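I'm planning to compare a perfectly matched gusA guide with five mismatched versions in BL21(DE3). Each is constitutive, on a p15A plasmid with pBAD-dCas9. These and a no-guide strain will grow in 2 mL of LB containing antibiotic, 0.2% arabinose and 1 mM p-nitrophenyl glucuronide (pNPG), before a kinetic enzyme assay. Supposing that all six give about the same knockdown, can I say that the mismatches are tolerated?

Consider what your control is exposed to before trusting a tie. When the background condition already drives a measurement downward, it spends the range in which treatments could differ. In fly larvae, an inactive form of a neuron-silencing protein can itself reduce pheromone attraction, possibly by indirect toxicity. With only those animals for comparison, you would underestimate both normal attraction and how much is lost.

Your equivalent is the no-guide strain in arabinose. That dose leaves little GusA activity even with pNPG, probably owing to catabolite repression. A fivefold guide and a hundredfold guide could both land near background, and you would call a costly mismatch harmless.

Run the comparison without arabinose from the outset. In this strain and plasmid, uninduced pBAD makes enough dCas9 for the best guides to cut activity about 100-fold. Grow 1:50 dilutions for three hours at 37°C in selective LB with 1 mM pNPG, adding a no-guide tube without pNPG. Wash, permeabilize and measure rates per OD600. Look for a roughly 100-fold gap between the two controls, with the matched guide near the lower one, and then see where each mismatched guide falls within that span.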